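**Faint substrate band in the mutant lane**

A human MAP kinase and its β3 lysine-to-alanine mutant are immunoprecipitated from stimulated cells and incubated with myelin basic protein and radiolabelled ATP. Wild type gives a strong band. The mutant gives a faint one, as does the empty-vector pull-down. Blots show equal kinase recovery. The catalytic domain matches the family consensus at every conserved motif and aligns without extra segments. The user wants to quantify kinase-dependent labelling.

**Likely cause.** The faint band is ordinary background, usually from cellular kinases carried over on the beads.

**What to consider.** A lysine mutant can itself supply substantial signal when the kinase is divergent, particularly a DYRK with altered motifs or large core insertions. In that setting it may be roughly half active, and several mutants should be assayed to find a suitable control. This enzyme has a conventional catalytic domain, so that concern does not apply. The similar band in the empty-vector lane also fits background.

**Action.** Keep the lysine mutant as the inactive control and quantify as usual.

1. Use a reaction time within the linear range, and read all lanes from the same unsaturated exposure.
2. Subtract the empty-vector signal from both the wild-type and mutant signals.
3. Report the corrected wild-type value as kinase-dependent labelling. Divide the corrected mutant value by it and multiply by 100 to obtain residual activity.
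4. Repeat with independent pull-downs, washing more thoroughly if the background is troublesome.

**Expected outcome.** The corrected mutant value should lie near zero. No additional constructs are needed.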